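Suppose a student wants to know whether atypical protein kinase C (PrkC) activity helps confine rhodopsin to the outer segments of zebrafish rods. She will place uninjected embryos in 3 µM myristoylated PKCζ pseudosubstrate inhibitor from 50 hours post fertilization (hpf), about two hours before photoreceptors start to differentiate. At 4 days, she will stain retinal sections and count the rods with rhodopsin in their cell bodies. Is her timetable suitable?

A start this close to differentiation is a concern with caged pard3 or prkci morpholinos. Informal experience suggests that releasing them at roughly 42 hpf or later has little effect by 4 days, so they are uncaged at about 30 hpf.

This student's embryos, however, receive a peptide that inhibits the kinase directly, and it works when given late. At 3 µM from 50 hpf, it lowers the apical fraction of photoreceptor length by around 40% at 4 days. Borrowing an early schedule would be harmful, since treatment at 24 or 36 hpf kills embryos within hours.

She should divide siblings among inhibitor, DMSO and non-myristoylated peptide, then fix and stain all three groups together. Healthy larvae with smaller apical domains than both controls show that the treatment is working. She can then compare the proportion of rods with misplaced rhodopsin across the groups.

Her timetable is suitable, and she should add the inhibitor at 50 hpf as planned.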